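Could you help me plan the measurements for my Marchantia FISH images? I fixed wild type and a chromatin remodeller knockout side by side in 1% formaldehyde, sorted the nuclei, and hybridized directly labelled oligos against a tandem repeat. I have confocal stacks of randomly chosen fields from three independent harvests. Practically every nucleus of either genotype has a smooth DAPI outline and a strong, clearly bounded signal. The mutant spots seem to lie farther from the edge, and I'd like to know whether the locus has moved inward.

Spots like yours form when a probe enters a fixed nucleus and pairs with denatured DNA, so the positions you can measure come only from nuclei where that succeeded. Formaldehyde sometimes suppresses detection in a mutant while leaving wild type unaffected. Blank or poorly labelled mutant nuclei would be a reason to repeat both genotypes with lighter fixation, starting at 0.1%.

You have strong signal in practically every nucleus of both genotypes, so no undetected population is skewing the comparison. Keep your 1% preparations and analyse them normally.

1. Code the files to hide genotype, then segment the DAPI and probe channels in three dimensions using consistent rules.
2. Measure the shortest distance from each signal's centre to the nuclear surface.
3. Compare nuclear size and shape. For roughly spherical nuclei, divide distance by nuclear radius so that enlargement is not mistaken for movement.
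4. Compare genotypes using harvests as the replicates, and report the fixation and detection rates.

A consistently greater normalized distance in the knockout would support an inward shift.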